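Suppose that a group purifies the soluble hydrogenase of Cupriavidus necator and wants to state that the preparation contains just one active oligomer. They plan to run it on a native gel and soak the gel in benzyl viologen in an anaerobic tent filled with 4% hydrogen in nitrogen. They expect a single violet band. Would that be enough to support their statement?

A band forms where enzyme passes electrons from hydrogen to dye fast enough to build visible color. It therefore depends on the amount of enzyme, its activity under that gas and dye, and the time allowed. It follows that a blank position can hold enzyme.

This happens in crude, anoxic Synechocystis extracts, where a major Hox form stains under pure hydrogen but not with benzyl viologen under chamber gas. For a purified Cupriavidus enzyme, it is a risk to check before one band can support the claim.

To isolate the gas, fix everything else. Split equally loaded lanes of one preparation, and stain for equal times in 1 mM benzyl viologen under tent gas and under 100% H2, using a sealed vessel flushed at a safely vented station. Leave the tent piece longer, then transfer it to pure hydrogen. Bands that catch up were slow, and those appearing only after transfer needed richer gas.

Stain another lane with 1 mM methyl viologen under 100% H2. Report one detectable active form only if both pure hydrogen stains agree.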